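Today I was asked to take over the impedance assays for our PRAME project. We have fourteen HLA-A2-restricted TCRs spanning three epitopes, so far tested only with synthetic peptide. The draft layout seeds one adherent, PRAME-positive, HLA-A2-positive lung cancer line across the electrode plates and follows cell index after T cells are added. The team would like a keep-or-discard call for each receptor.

My biggest decision is what to seed. An undisturbed growth curve could mean a useless TCR, but it could also mean that this line displays too little of one epitope for a modest-avidity receptor. Cell background could play a part as well. Continuous recording cannot distinguish these explanations, and neither can a pulsed control, which needs no processing. I could wrongly discard an entire specificity.

First, I will add a version of the lung line overexpressing full-length PRAME, plus an unrelated adherent line carrying HLA-A2 and PRAME. I will verify the epitope sequences and obtain PRAME-negative counterparts of both backgrounds.

Second, I will run effector-to-target ratios from 1:1 to 1:50, counting only TCR-positive cells. Each target needs its own growth reference. I will record for up to about three days, if the monolayers allow, and collect supernatant for IFN-γ.

Third, I will draw a grid of targets against epitopes and tick a box once any receptor gives an antigen-specific response there. A tick never transfers to a neighboring epitope. If an epitope earns none despite good peptide sensitivity, I will push expression higher and try another background.

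Fourth, I will write "discard" only for failure in a ticked box or for reactivity against PRAME-negative cells.

Fifth, I will rank survivors within each epitope by function, since multimer staining can mislead. Purified, transduced CD4 cells should expose differences in coreceptor dependence that CD8 titrations hide.

Finally, I will test the leaders on patient-derived tumor cells, because overexpression only demonstrates that processing is possible.

I am extrapolating from thin evidence on one HBV epitope, with no settled mechanism. If my targets disagree, I will grade PRAME expression within one line, then compare backgrounds with one construct at similar PRAME and HLA levels.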